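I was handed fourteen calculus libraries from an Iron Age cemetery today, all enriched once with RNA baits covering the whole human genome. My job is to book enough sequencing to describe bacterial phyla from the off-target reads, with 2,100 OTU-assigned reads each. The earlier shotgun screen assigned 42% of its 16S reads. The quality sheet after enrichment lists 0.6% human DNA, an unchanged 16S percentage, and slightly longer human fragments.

My first thought was 2,100 / 0.42, or 5,000 16S reads each. But capture can cut assignment roughly in half, and nothing on that reassuring sheet excludes it. I actually need 2,100 / (0.42 × 0.5), or 10,000.

Since the halving is only a starting estimate, I'll pick OTUs identically on several captured libraries and their screens, then substitute the ratio of their rates. I'll also look at duplicates before booking. Once I rarefy on assigned reads, I expect the phylum picture to hold.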